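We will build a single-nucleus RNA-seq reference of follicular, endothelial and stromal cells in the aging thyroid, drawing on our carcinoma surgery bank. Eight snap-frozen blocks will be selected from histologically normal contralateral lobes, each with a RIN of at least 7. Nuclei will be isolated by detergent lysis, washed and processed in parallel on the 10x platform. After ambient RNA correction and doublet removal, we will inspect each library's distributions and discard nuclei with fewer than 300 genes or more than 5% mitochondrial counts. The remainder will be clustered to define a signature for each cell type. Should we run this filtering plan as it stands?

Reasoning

The mitochondrial cutoff is the part I would question first, because aging thyroid can contain oncocytic follicular cells packed with mitochondria. In whole-cell data, a high mitochondrial fraction might mark those healthy cells as well as damaged ones. You are sequencing detergent-isolated, washed nuclei, however, so mitochondrial transcripts mainly represent adhering cytoplasm or ambient material. Clean nuclei should generally fall well below 5%, even from cells rich in mitochondria. Histologically normal blocks also make a large oncocytic population unlikely, so some uneven loss should barely affect a broad follicular signature.

Could the gene threshold erase a population that is really present? Endothelial cells and quiet fibroblasts may yield fewer genes than epithelium, but 300 is a lenient floor for nuclei from frozen tissue with a RIN of at least 7. You are also inspecting each library, which should reveal a cutoff slicing through a substantial group of real nuclei.

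In the other direction, abundant thyroglobulin RNA could make debris or stromal nuclei look follicular. Washing, ambient correction and doublet removal already address that, and the gene floor removes many nearly empty droplets. Occult carcinoma could contribute misleading epithelial profiles, but normal contralateral histology makes it unlikely to shape signatures drawn from eight blocks, and different thresholds would not fix it anyway.

None of these concerns looks large enough to change a reference for these three major cell types. I am fairly confident that the filters suit your material, and I would run the plan as written.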